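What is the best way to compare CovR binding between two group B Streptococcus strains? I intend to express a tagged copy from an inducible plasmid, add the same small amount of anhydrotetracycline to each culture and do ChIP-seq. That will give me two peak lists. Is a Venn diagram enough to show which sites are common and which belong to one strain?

A Venn diagram from one low dose can put shared sites in the exclusive sections. One strain may show under half as many strong peaks. Lower CovR phosphorylation is a possible cause, as are less tagged protein and poorer recovery.

Run both strains at 50 and 200 ng/ml, with untagged and uninduced controls. In exponential cultures in rich medium, the higher dose narrows the gap, although background can rise in the more phosphorylated strain. Measure CovR abundance by Western blot and phosphorylation on Phos-tag gels.

Then compare enrichment locus by locus, keeping promoters apart from other sites. Use one cutoff throughout, such as more than fourfold enrichment with an irreproducible discovery rate below 0.05. Anything passing in each strain at either dose is shared. A missing peak that still exceeds onefold is unresolved.

Phosphorylation differences can conceal sites in either strain, and labs have obtained differing results, so consult your own blots and check for absent genes or altered sequence. Draw the diagram only after that, and leave unresolved sites out of its exclusive sections.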